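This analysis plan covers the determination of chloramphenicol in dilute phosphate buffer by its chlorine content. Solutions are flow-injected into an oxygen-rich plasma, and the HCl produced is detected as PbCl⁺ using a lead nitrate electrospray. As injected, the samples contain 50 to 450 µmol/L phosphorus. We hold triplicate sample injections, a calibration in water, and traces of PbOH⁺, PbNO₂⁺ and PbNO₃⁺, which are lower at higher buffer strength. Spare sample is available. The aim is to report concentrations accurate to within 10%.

A result normalized to the reagent ions would overstate chlorine in the strongest buffers, perhaps by a quarter, and could be worse than no correction. With lead and phosphorus, the fractional loss of reagent ions is roughly triple that of PbCl⁺. Phosphoric acid converts those ions to PbH₂PO₄⁺, which probably still reacts with HCl. Our corrections will therefore rest on measured chlorine response.

1. We will document the choice of metal. Aqueous formation constants are a guide to gas-phase selectivity, so we require a multiply charged metal whose first chloride constant has log K above 1 and exceeds that for nitrate. We will also check nitrite binding and exclude strong hydrolysis.

2. We will record clean sensitivity and reactivity, which is sensitivity divided by total reagent ion intensity, including hydrates. Any alternative to lead will be compared on both.

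3. We will inject a fixed chloramphenicol concentration with 0, 50, 150, 300 and 450 µmol/L phosphorus. This is the decisive measurement. At each level we will calculate S, the blank-subtracted chlorine response relative to the clean standard, and f, the fraction of original reagent ions left. Wide scans will identify new lead-containing ions.

4. We will fit S ≈ f + α(1 − f), where α describes the apparent relative reactivity of the converted ions. We anticipate about 0.7, but will use our fitted value. Because the equation is an unvalidated approximation, measured S takes precedence wherever they disagree.

5. We will divide each concentration from the water calibration by the appropriate S, without extrapolating beyond our series.

6. We will inspect blanks, since chloride in the lead electrolyte can worsen detection limits, and spike real samples at low and high buffer strength. Recoveries must fall between 90% and 110%. This check is necessary because the expected tolerance rests on limited evidence from model compounds.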